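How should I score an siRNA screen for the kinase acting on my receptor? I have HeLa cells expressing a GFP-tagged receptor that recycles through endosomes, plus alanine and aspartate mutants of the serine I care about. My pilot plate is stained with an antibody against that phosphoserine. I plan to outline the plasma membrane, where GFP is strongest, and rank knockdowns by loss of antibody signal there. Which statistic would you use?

Best answer: Locate the phosphorylated receptor before choosing a statistic. It may be a fleeting internal pool, leaving the bright surface unstained and your ranking mostly noise. Block recycling, then check whether internal staining appears with GFP in wild type but not in equally treated alanine cells. If so, screen under that condition and rank by internal antibody-to-GFP ratio. Also blot the aspartate mutant. If recognized, it can stain even at the surface, because phosphatases cannot remove its epitope. Use it then to confirm detection, never as your zero-signal baseline.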